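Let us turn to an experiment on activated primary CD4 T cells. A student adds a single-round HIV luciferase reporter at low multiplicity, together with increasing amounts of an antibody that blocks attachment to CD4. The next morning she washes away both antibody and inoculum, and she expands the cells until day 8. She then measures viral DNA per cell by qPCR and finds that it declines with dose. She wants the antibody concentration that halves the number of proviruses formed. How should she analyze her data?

You should recall when a day 8 count can deceive us. In dividing primary T cells, those expressing a reporter appear to be outgrown. If a treatment also silences proviruses, as a LEDGIN can, treated cultures retain copies that control cultures lose, and the curve flattens or inverts. We would then measure integration by Alu-LTR qPCR around day 3 and check retention around day 7.

Now ask where this antibody acts. It blocks attachment, outside the cell. A particle that gets past it integrates and is expressed in the ordinary way, and at low multiplicity most infected cells carry one provirus at any dose. Expressing cells may still be outgrown, but the same fraction of proviruses should be lost in every culture. That common factor cancels when we divide by the untreated control.

So she can go ahead with her day 8 samples, in which unintegrated DNA has largely faded. She normalizes viral copies to a single-copy gene, expresses each dose as a fraction of the no-antibody control, fits a logistic curve against log concentration, and reads off the IC50.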